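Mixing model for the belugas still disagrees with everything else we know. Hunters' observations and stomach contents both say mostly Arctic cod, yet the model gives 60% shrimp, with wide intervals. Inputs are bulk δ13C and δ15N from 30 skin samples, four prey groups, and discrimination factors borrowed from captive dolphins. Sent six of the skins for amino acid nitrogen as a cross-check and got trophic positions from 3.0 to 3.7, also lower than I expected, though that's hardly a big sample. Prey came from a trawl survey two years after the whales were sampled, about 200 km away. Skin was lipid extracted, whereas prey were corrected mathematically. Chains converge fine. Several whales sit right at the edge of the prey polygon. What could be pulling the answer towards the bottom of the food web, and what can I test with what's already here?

My best bet is that the dolphin discrimination factors are too large, making the whales resemble shrimp eaters. I'll test these in order:

- I'll rerun with nitrogen discrimination 0.5, 1 and 1.5‰ lower and wider uncertainty, then vary carbon. Edge whales moving inside the polygon and cod taking over would support this.
- The prey baseline may be mismatched. I'll shift prey by ±1‰ and substitute any published local values.
- Lipid corrections may misplace prey in δ13C, so I'll try another equation, then nitrogen alone.

The amino acids don't confirm shrimp, because the usual 7.6‰ trophic step underestimates whale positions. I'll recalculate with cetacean factors, though these can still run low. The proline alternative, TP = 1 + (Pro − Phe − 3.1)/4.5, is inconsistent and can overshoot badly in belugas, so I'd first check it on beluga skin of known diet.

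If the answer keeps flipping, I'll report that range, alongside a run using stomach contents as priors, remembering that they cover days and skin covers months.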